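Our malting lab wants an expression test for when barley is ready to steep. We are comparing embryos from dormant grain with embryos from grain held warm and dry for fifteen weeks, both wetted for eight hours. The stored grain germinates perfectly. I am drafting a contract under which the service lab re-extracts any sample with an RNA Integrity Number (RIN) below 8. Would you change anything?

Change that clause, or you may pay repeatedly to reproduce a storage effect. Perfect germination does not guarantee intact RNA. Warm afterripening can take about two units off RIN, and brief wetting should not be expected to return them. Barley may differ from rice, where that estimate originates, so commission a small paired pilot.

Specify separate expectations for each lot, provisional acceptance near 6, and one tolerant assay. Require troubleshooting for degraded dormant controls, erratic replicates or much lower scores. Finally, validate candidate markers carefully, because readiness and RNA damage may be confounded.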